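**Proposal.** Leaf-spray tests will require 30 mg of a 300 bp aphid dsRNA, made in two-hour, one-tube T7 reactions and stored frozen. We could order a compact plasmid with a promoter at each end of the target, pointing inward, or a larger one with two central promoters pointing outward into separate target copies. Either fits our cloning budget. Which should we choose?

**Review.** The compact option makes two processes cross the same ground in opposite directions. Wherever that happens, each risks stalling the other, and less work gets completed. Here the sense and antisense polymerases would share 300 bp, and their interference is the probable reason that this layout yields poorly. A small saving on DNA would be repaid in reagents with every batch.

Choose the larger plasmid, which should give three- to sevenfold more dsRNA. Keep the copies as direct repeats, since inverting one makes both promoters produce the same strand. Separate the promoters by about 225 bp, and add three terminators at each outer end. Linearize in the backbone, and digest the product with DNase and RNase T1 before purification. Terminators combined with this trimming leave fewer apparent multimers than run-off transcription.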